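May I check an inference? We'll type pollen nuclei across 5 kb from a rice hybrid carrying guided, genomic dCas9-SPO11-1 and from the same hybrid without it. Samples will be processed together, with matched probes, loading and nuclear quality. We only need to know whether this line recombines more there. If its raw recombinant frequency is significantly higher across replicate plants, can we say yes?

Counts of rare events include the assay's errors. In pollen typing these can equal the real recombinants, which is why estimating fold change requires mixed parental pollen as a blank.

But you're asking only about direction. Your matched samples share that background, and adding the same amount to both shrinks their ratio without creating a difference. So yes, the line would recombine more.

That wouldn't vouch for other constructs. Labs report mixed results, and cDNA fusions can fail, possibly through lost splicing, so new builds should keep the introns and be checked by spo11-1 null rescue. For this line, your planned comparison is the check you need. Run it as designed, and report the raw frequencies and the direction of the difference.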